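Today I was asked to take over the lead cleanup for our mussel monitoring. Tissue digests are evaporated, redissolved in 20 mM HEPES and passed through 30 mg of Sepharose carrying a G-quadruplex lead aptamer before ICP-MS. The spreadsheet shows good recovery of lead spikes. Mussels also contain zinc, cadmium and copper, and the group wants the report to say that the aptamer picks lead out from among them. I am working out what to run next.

First I must replace the HEPES with 5 mM MgCl₂ alone, at pH 6.0. In dilute buffer, DNA sorbents hold divalent metals whatever their sequence, so those spike recoveries could be largely background. Magnesium probably occupies the nonspecific sites, though that is unproven.

Working at 4 °C, I will condition with 5 mL, load 1 mL and wash with a full 5 mL, all in that medium. Leftover digest acid could shift the unbuffered sample, so I must check its pH. Then I will elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, letting each stand for seven minutes.

A poly-T cartridge gets identical treatment, and I will measure every metal in every fraction. With standards, I want roughly 80% of the lead in the aptamer eluate, about a tenth in the control eluate, and little zinc or cadmium. Copper will come along regardless, and the report must say so.

I cannot assume that digests behave like standards, since they bring their own salts. I will repeat both cartridges with spiked mussel.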